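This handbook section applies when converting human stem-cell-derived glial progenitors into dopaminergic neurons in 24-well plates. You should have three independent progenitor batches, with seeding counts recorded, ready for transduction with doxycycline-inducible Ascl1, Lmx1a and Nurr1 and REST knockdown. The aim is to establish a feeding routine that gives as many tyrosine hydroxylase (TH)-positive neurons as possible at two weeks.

The customary approach borrows the fibroblast recipe of NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Glial progenitors become neurons in it, but TH efficiency is roughly ten times lower than with these steps.

1. Add 2 µg/mL doxycycline the day after transduction and at all later feeds, to sustain factor expression.
2. Exchange glial medium for B27/Neurobasal on day 3, because NDiff227 itself limits TH yield.
3. Withhold all five cocktail components. Even a short early exposure to CHIR99021 reduces TH conversion.
4. Support survival with GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM). These doses are conventional rather than optimized.
5. Score TH per well and among TAU-positive neurons on day 14, since TAU alone hides the difference. Include Ki67 and GFAP to track dividing cells and remaining glia.
6. For new lines, test each base with the full cocktail, without CHIR99021 and without any cocktail. Replication is sparse, and the best few conditions may change order.
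7. Use a separate protocol for adult fibroblasts, which prefer N2/DMEM/F12/Neurobasal and benefit from CHIR99021.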